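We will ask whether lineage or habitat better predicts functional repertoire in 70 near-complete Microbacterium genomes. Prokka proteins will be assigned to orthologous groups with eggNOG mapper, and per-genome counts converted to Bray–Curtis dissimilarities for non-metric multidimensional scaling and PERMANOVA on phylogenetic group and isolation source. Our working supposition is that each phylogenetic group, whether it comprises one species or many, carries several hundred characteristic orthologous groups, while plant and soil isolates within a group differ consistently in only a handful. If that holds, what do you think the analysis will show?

Let's follow a gene from the assembly to the distance matrix. It has to be assembled, called by Prokka and assigned by eggNOG mapper. Near-complete genomes lose little at the first two steps, but novel genes can go unassigned, and distinct variants can merge into one orthologous group. Could that erase our signal? We would have to lose nearly all of several hundred lineage differences while keeping the habitat handful, which is implausible.

Now we turn counts into distances. With roughly 3,000 assigned genes per genome, the Bray–Curtis denominator for a pair is about 6,000. If two lineages each carry 300 groups that the other lacks, those contribute about 0.1. Five to ten habitat differences contribute about 0.001 to 0.002, probably well below ordinary strain variation.

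At PERMANOVA, variation can be credited to the wrong label. If some lineages come mostly from plants, source will borrow their signal when tested alone or entered first. That could produce a noticeable source effect, so we test each term after accounting for the other, permuting source within lineages. Only near-complete confounding would stop us separating them.

We also expect single-species groups to be tight and multispecies groups to be diffuse, and PERMANOVA can respond to unequal spread. A dispersion test may well be positive, but hundreds of characteristic orthologous groups give us real centroid differences too, so spread would not explain away the result.

We should therefore see the ordination cluster by phylogenetic group, with plant and soil isolates intermingled within clusters. Lineage should be strongly significant and have much the larger R². Source should explain little after adjustment, roughly a few percent at most, and may be nonsignificant. Lineage would be the better predictor of overall repertoire, while finding the handful of habitat genes would take gene-by-gene comparisons within lineages.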